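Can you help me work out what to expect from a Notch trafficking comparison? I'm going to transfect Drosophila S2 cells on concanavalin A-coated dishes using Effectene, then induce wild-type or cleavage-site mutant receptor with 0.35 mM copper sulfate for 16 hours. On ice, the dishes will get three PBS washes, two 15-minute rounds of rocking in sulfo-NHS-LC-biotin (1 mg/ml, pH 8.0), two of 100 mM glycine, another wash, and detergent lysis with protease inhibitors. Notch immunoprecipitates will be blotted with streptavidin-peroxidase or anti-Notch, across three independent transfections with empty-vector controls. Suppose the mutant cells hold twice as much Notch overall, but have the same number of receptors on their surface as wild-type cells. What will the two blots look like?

Sulfo-NHS-LC-biotin reacts with accessible primary amines, and its charged sulfonate group keeps it from crossing intact membranes. Working on ice essentially stops endocytosis and delivery of new receptor, while glycine consumes leftover reagent before lysis exposes the cell interior. The immunoprecipitation then collects Notch whether or not it is tagged. Streptavidin therefore reports the receptor that was on the surface, and anti-Notch reports the total.

Since the mutant's extra Notch is all internal, it is worth asking whether leaky cells could make it appear to be on the surface. That would take substantial membrane damage, which is unlikely in attached cells rocked for half an hour in cold buffer, with loose dead cells already washed away. As a rough illustration, suppose wild-type cells have one unit outside and three inside, so mutant cells have one outside and seven inside. Even if 2% of the cells had all their internal Notch labelled, the signals would be 1.06 and 1.14. You would not resolve that difference on a blot, so leakage does not change the prediction.

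With equal cell equivalents, comparable recovery and unsaturated exposures, **the anti-Notch blot will show about twice as much signal for the mutant, while the streptavidin blot will show about equal signals for mutant and wild type.** Expect full-length Notch at roughly 300 kDa. If the mutation changes how much receptor is cleaved, compare the full-length and processed forms together. The empty-vector lanes should be essentially blank at those positions, because S2 cells express little or no endogenous Notch.

Across your three transfections, the ratio of streptavidin to anti-Notch signal for the mutant should be about half the wild-type value. This reflects a smaller fraction of its receptor being at the surface, with the number of surface receptors unchanged.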